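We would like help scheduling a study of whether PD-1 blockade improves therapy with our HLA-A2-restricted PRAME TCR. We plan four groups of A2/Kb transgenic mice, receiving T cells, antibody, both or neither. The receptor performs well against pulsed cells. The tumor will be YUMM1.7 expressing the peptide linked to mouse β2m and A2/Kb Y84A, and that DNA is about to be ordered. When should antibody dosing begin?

Change the DNA order before settling the schedule. With mouse β2m, this chimeric trimer may trigger no TCR response, whether it carries Y84A or a disulfide trap. You could then conclude that blockade adds nothing to T cells that never saw their target.

First, specify human β2m, unmodified Y84 and H74L (mature numbering). The full order is human β2m leader, PRAME epitope, 15-residue Gly-Ser spacer lacking cysteine, mature human β2m, 20-residue Gly-Ser spacer and A2/Kb with its membrane anchor. Support for this design is limited and does not identify the essential change, so PRAME needs its own validation.

Second, make specific recognition the condition for starting animal work. Look for surface human β2m, and require lysis and cytokine secretion beyond what a matched irrelevant-epitope line provokes.

Third, follow untreated engineered and parental tumors in your transgenics. Human β2m does not necessarily cause rejection, but check this line.

Finally, pilot a T-cell dose giving partial control, leaving room to detect improvement. Starting antibody around transfer, once tumors are established, is then a reasonable schedule.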